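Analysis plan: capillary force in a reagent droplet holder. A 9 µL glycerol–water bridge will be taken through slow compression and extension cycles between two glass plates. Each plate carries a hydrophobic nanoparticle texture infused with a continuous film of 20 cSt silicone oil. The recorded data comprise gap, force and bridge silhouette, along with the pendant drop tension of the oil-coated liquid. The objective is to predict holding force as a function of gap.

Both ends will be modelled as sliding freely at nearly constant apparent angles. Transferred oil causes trouble when it reaches a plain solid that it only partly wets, where it can form a pinning ridge and widen the angle range. Here both textures retain continuous films, so that mechanism is absent. We will average each plate's measured angle, solve the Young–Laplace equation at fixed volume for every gap using the cloaked tension, and compare the predicted force with the sensor. Extension and compression curves should nearly coincide.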